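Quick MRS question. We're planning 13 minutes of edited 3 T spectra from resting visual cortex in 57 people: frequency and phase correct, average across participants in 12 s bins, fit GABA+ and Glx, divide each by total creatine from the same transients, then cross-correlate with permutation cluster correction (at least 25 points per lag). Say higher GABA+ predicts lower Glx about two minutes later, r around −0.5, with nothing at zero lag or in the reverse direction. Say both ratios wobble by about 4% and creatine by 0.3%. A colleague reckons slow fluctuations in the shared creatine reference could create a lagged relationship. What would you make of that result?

A shared denominator can correlate two ratios, so it is worth putting numbers on it. Creatine moves by 0.3% and the ratios by 4%, so its contribution to their variance is roughly (0.3/4)², or 0.6%. That would give a correlation of about 0.006, nowhere near 0.5 in size. Even if creatine tracked one of the metabolites closely, it is too steady to supply most of your effect.

The pattern is wrong for it too. Dividing by the same fluctuating number pushes both ratios in the same direction at the same moment, giving a positive correlation that peaks at zero lag and is symmetric around it. Yours is negative, delayed and in one direction only.

So I would set the creatine explanation aside. Provided the cluster survives your permutation correction, I would report that higher group-average GABA+ predicts lower Glx about two minutes later in resting visual cortex. It is a temporal association in the group time course, consistent with inhibition influencing later glutamate metabolism, though it does not establish causation.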